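Dear student,

Seeing intact ribosomal RNA, a hurried reader might declare an RNA-cutting Cas13d enzyme free of bystander damage. Yet one such enzyme leaves that RNA whole while upsetting many genes, possibly because its tastes in substrate differ from those of its relatives.

Worm researchers can be similarly misled. A sensory mutant may owe its longevity to the regulator DAF-16 without raising either standard reporter gene, and nobody knows why. In both cases, people demand one familiar symptom of a process that can occur without it.

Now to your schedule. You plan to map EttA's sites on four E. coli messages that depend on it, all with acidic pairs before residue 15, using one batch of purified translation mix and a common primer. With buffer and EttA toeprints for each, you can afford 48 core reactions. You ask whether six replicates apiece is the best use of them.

Your familiar symptom is a parked ribosome. Like the RNA fragments or the reporter genes, it need not accompany the process you care about. A site needing EttA can be blank without the factor, probably because ribosomes abandon the message there. Six replicates would only make you more confident in an undercount.

Those other fields switch readouts, but you can keep yours by adding EttA-EQ2. This mutant cannot hydrolyse ATP to release itself from the ribosome, and although it detains some at initiation, it can catch others at the motif.

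Set aside time to purify it, repressing expression until induction because it arrests growth, and to make templates with the acidic pairs neutralised. Then spend your 48 reactions on two replicates of six conditions per message: buffer, active EttA and EttA-EQ2, on native and neutralised templates. Begin at 5 µM protein, and credit only internal bands that neutralisation removes under matching treatment.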